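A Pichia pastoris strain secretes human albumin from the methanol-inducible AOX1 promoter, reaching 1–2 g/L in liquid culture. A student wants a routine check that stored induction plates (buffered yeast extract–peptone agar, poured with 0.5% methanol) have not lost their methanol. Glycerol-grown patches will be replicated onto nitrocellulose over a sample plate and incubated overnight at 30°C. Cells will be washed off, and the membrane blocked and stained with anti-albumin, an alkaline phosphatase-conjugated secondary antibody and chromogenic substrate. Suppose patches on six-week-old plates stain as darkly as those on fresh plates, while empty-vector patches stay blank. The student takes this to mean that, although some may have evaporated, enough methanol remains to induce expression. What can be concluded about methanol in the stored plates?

I need to know whether a plate with no methanol would give a paler patch. The blank empty-vector patches rule out antibody cross-reaction and endogenous yeast phosphatase, so I accept that the stain is albumin. They cannot tell me why the albumin was made.

Could the methanol simply have survived? It could, since loss over six weeks depends on wrapping and temperature, and I know neither. The check is only useful, though, if it fails when the methanol is gone.

AOX1 looks like an on/off switch when I compare cells in excess glycerol with cells in methanol. Here the cells leave glycerol for yeast extract and peptone, so a plate that had lost all its methanol would still release them from repression. Derepressed AOX1 is weakly active, on the order of a percent of its induced level, and the peptone supplies material for protein synthesis. Patches that had exhausted their glycerol might even be secreting before transfer.

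That leak hardly matters when measuring yield in a flask, but this is a strong producer sitting on a membrane that collects its secreted protein all night. One percent of 1–2 g/L is 10–20 ng per microlitre. I can't transfer a liquid titre directly to an overnight patch, but alkaline phosphatase staining detects around a nanogram or less, so even a considerably smaller output could be visible. Meanwhile, membrane binding and colour development both saturate. The fresh-plate patches are probably well past that ceiling, so very different amounts of albumin could look equally dark.

I therefore have two plausible routes to the same result: enough methanol remains, or derepressed expression is enough to darken the blot. Neither the fresh plate nor the empty vector separates them. The same albumin strain on an otherwise identical plate poured without methanol would, provided it is incubated apart from the methanol plates so that vapour cannot induce it.

For now, I can conclude that the stored plates support detectable albumin secretion, but not that they retain an inducing amount of methanol, or any at all. I would run that methanol-free plate alongside fresh and stored ones, in its own container and with identical development, and adopt the check only if its patches are clearly paler.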